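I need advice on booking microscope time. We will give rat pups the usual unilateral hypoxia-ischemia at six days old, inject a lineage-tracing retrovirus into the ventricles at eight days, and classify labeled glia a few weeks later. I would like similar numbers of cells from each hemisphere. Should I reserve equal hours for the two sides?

Allow longer for the injured side, which will have fewer labeled cells. A shortage of dividing progenitors to infect is the leading explanation, ahead of infected cells dying or virus reaching them poorly.

In a few pups, divide injured by contralateral labeled counts at 48 hours after injection and at your endpoint. Call this R. Start by imaging about 1/R times as much injured tissue, using endpoint R, and see whether the totals even out. Report counts per matched section too, since percentages hide the smaller total. If endpoint R is one half, book double the injured-side hours.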